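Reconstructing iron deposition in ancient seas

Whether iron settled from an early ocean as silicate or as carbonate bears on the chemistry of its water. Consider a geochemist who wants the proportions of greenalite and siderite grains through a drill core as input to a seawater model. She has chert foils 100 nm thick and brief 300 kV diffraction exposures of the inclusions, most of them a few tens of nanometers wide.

Such patterns form as electrons traverse both an inclusion and the quartz around it. Successive scattering in the two produces additional spots that survive subtraction of the host lattice and can corrupt the grain counts.

Before counting, she should therefore irradiate each selected area until the quartz reflections disappear, and record it again. The host disorders faster than either mineral, a working observation to verify on a sacrificial grain. Among the persisting spots, 7.2 Å together with a superlattice near 23 Å marks greenalite, while 3.59, 2.79, 2.35 and 1.73 Å mark siderite.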